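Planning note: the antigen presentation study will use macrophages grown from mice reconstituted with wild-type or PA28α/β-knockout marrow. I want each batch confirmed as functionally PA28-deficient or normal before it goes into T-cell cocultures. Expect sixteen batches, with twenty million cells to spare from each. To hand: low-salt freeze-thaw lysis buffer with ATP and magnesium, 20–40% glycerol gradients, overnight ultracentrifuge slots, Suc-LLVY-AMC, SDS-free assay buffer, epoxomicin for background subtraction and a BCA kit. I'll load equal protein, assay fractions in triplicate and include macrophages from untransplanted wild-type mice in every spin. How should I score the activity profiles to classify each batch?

The obvious score is epoxomicin-sensitive activity in the 20S region relative to the 26S peak, with a low ratio taken to mean PA28 deficiency. Low salt favors PA28 binding, ATP and magnesium preserve 26S, and omitting SDS avoids artificially opening the 20S gate. Those choices are sensible, but I still need to know that the resulting signal depends on PA28αβ.

Suc-LLVY-AMC reports the catalytic core, whichever activator opened it. Epoxomicin subtraction removes other proteases, yet leaves activity from spontaneously opened 20S and from complexes with PA28γ or PA200, all of which can persist in the knockout. Some PA28αβ also sits in hybrid particles with a 19S cap, which sediment near 26S and would feed my denominator. Moreover, its binding is reversible, so an overnight spin can separate it from the core even in low salt. Wild-type and knockout profiles could therefore look much alike, though labs report mixed results on whether this substrate reveals the loss of a proteasome component.

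Would the untransplanted wild-type cells reveal that? They show what a normal profile looks like in each spin, but not how much of it disappears without PA28αβ. Equal loading and triplicates improve precision without supplying that specificity. Nor can I safely derive a cutoff from the sixteen batches, since their status is what I am trying to establish, and surviving host cells could make some of them mixtures. I risk spending many nights on gradients and then rejecting good knockout batches as normal.

I could try validating the profiles against macrophages from untransplanted knockouts, but even a clear difference would probably be insensitive to modest host contamination. The uncertainty after transplantation is whether the cells still contain PA28αβ, and absent protein cannot function.

So I would drop the gradients as the classifier and immunoblot whole-cell lysate from each batch for PA28α and PA28β, with a loading control and a wild-type dilution series reaching about 5%. Knockout batches below that limit and wild-type batches near the reference level would enter coculture, described as confirmed by protein. Intermediate or mismatched batches would be excluded.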